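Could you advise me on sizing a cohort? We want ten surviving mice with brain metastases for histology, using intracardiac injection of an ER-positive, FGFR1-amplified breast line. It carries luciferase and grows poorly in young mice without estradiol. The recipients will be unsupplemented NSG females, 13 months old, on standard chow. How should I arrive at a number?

Start by asking whose rates you would be using. You know this line in one host and will grow it in another, and even a well-established dependence can change with the recipient.

Young mice would lead you to underestimate disease here. For reasons not yet understood, aged hosts can support both brain and extracranial metastases without estradiol, whether or not they have ovaries.

Use aged rates in N = k/(s × p), where k is the number wanted, s is survival and p is incidence among survivors. Provisional values of 0.65 and 0.8 give 20 mice, or 25 for 90% assurance. These rest mainly on one line, so refine them in an aged pilot. Expect body tumors in nearly every animal, image for them separately, set humane endpoints for them, and include any resulting early removals in your survival estimate.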